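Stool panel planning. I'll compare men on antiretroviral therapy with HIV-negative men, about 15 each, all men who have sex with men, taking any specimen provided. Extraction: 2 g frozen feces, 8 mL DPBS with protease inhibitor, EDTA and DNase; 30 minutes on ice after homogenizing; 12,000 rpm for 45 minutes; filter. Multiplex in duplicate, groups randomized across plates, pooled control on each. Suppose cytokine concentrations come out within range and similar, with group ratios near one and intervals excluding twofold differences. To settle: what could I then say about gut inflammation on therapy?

Extracting a fixed wet weight measures cytokine per gram of stool, water included. Solids are roughly 25% of formed stool and 15% of loose stool. Could looser specimens on therapy hide a rise? Even if an extra third of that group had loose stools, the average would fall by only roughly 15%. Cancelling a true doubling would take diarrhea in nearly the whole group, which is unlikely and would be obvious at weighing.

I could therefore say that these fecal cytokines show no sign of greater gut inflammation in treated men than in comparable HIV-negative men, with twofold differences per gram of stool excluded. Smaller differences, or inflammation confined to tissue, remain possible.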